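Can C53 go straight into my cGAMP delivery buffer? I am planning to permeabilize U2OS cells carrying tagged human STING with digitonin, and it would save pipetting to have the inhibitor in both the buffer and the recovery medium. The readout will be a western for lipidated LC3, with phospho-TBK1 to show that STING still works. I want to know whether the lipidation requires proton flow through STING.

Leave it out of both at first. When these cells receive C53 and cGAMP together, STING ends up in puncta and fails to reach the Golgi. Most LC3 puncta arise on vesicles that STING occupies after the Golgi, so you would be disturbing its location as well as its channel. Your control would not reliably warn you, since TBK1 phosphorylation can survive the trafficking failure. Labs disagree about this effect, which is why the protocol below checks it at your own C53 concentration.

1. Plate cells for both blotting and microscopy in four groups: cGAMP alone, C53 alone, both together, and cGAMP followed by C53.
2. Deliver 1 µM cGAMP in buffer with 8 µg/mL digitonin for 5–10 minutes, then restore the medium. Give the C53-only group the same buffer without cGAMP.
3. In the sequential group, add C53 30 minutes after stimulation. This preserves onward trafficking and TBK1 activation while still blocking lipidation. Avoid preincubation, as C53 produces STING puncta by itself, and do not wait two hours, when it will not reverse lipidation.
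4. Fix coverslips at intervals from 0 to 120 minutes and stain STING with Golgin97 or GM130. TGN46 is unsuitable because it leaves the Golgi as STING arrives in U2OS cells.
5. Lyse the blotting wells two hours after stimulation and probe for LC3 and phospho-TBK1.
6. If you also want a pH readout, use lyso-pHluorin in parallel wells. Properly timed C53 removes nearly all vesicle deacidification, though this reporter measures vesicle pH and not channel activity itself.

Read the images before the western. Where STING stalls, draw no conclusion about the channel from that group. Where it reaches the Golgi and moves on, take lost lipidation as support for channel dependence.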